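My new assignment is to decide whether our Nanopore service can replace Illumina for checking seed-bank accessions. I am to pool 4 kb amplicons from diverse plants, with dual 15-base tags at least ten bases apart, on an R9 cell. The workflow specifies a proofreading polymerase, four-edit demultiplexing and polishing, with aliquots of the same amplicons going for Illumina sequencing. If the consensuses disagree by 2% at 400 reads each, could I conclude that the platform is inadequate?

PCR errors come to mind first, but both platforms will read the same products, so those would hardly explain the gap.

I would be judging an instrument through a sorting step that accepts doubtful matches. When sorting blends different sources, error can persist however many observations are combined, and that persistence is easily mistaken for the instrument's limit.

My 400 reads could include other accessions with misread tags. About 2% error is what four-edit matching can produce, probably through that blending, while two edits gives nearer 0.2%. I might reject a serviceable platform over a software setting.

I cannot assume that distant tags and a polished consensus compensate for relaxed matching. I will demultiplex at two edits, insist on both indexes, and cluster each bin to look for foreign taxa. Since that will cost reads, I will book enough sequencing to retain at least 100 per accession and score none below 30. Then I will subsample the deepest bins against the Illumina sequences, and judge the platform by where its error levels off.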